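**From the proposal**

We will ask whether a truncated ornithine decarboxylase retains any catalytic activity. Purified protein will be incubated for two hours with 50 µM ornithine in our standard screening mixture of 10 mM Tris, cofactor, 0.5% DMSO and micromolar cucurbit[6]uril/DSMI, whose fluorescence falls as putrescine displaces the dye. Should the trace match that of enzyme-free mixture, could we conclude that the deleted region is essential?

**Review**

This negative result would rest on a mixture inherited from another job, with one incidental component in enormous excess. Such components can occupy binding sites for which they have very little affinity. Something similar may explain why ammonium acetate, the standard buffer for native mass spectrometry, slows enzymatic iron-sulfur cluster assembly, although competition there is unproven.

In your mixture, 70 mM DMSO would displace most of the dye before any putrescine formed. Residual activity could then produce a change too small to see, and you would call a region essential when the protein works without it.

Competition between DMSO and DSMI for cucurbit[6]uril is established. The signal halves near 0.056% and drops to about a tenth at your level, and having the same solvent in the blank does not help. As you have no compound to dissolve, please omit it, or keep it at or below about 0.005%. If it must stay, react without reporter and dilute a hundredfold for reading, accepting the poorer sensitivity. Show that blanks start bright and respond to a small putrescine spike, and report any negative result against that detection limit.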